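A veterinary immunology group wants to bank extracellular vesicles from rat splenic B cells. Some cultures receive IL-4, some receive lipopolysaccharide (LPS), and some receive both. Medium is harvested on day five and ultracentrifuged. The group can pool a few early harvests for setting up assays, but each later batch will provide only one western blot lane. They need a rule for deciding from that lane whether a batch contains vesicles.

The usual approach is to pick a familiar marker such as CD81 and reject blank lanes, which wrongly assumes that vesicles carry it under every condition. Consider how a band arises:

Signal ≈ vesicles loaded × average marker copies per vesicle × detection efficiency.

A blank means only that this product fell below the detection limit. Stimulation can change the middle term, and expression on the cell surface does not fix its value. In seven-day mouse splenic B-cell cultures, IL-4 alone gives reliable CD9 but unreliable CD81 and CD63. CD81 turns strong with LPS, and CD63 with LPS plus IL-4.

It follows that a blank says little about vesicles unless the marker is known to be detectable under that stimulus. For those mouse cultures, that means choosing CD9. The mouse evidence is thin, however, and this group has changed both species and duration.

They should therefore blot pilot material from each stimulus for all three tetraspanins, using rat-reactive antibodies and about 10 µg per non-reduced lane. They should adopt a marker that consistently exceeds processed cell-free medium in every group.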